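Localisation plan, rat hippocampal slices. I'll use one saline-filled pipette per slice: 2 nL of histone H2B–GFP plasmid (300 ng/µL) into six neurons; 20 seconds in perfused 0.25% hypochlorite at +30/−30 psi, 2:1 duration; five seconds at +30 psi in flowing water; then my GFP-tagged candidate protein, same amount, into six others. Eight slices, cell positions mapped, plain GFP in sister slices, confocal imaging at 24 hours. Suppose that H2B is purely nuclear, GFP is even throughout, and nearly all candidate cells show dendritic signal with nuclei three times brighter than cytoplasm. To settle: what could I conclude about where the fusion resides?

Because H2B–GFP always goes through the pipette first and both constructs are green, the alternative to weigh is carryover. A cytoplasmic candidate plus some H2B–GFP would give dendritic signal and a bright nucleus. H2B is stable and concentrates in a small volume, so it could contribute more than its share of the DNA. Even so, supplying two thirds of the nuclear signal in nearly all of up to 48 cells would probably take intact contaminant at roughly the percent level or more.

Your wash makes that unlikely. The pressure cycling draws hypochlorite over the glass that held the plasmid, its outward bias expels the contents, and perfusion carries them away. Hypochlorite also rapidly damages DNA, and any residue needs an intact expression cassette to matter. Survivors are then diluted in a fresh load at 300 ng/µL. Stray copies might produce an occasional odd cell, but hardly a consistent threefold ratio across eight slices.

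You might also wonder whether GFP itself, attached or cleaved off, explains the nuclear signal. Free GFP does enter nuclei, but your sister slices show that it distributes evenly under these conditions, so it cannot account for threefold enrichment. Cleavage could add some diffuse dendritic fluorescence, but it would have to be substantial to supply all of it, and nothing here points that way. The purely nuclear H2B also shows that your imaging separates the compartments.

You could conclude that, at 24 hours in these neurons, the fusion is enriched about threefold in the nucleus relative to cytoplasm and is also present in dendrites. That ratio describes concentration, so the large dendritic tree could still hold much of the total protein. The conclusion applies to the expressed GFP fusion, and extending it to the endogenous protein would need separate evidence, such as immunostaining.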